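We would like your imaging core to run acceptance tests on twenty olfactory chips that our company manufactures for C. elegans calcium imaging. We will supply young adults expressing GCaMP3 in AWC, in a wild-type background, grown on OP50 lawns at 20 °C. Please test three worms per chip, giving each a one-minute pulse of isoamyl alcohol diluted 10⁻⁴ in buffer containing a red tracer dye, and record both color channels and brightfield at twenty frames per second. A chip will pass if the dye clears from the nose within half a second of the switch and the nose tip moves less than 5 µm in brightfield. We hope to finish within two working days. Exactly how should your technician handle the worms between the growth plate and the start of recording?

The usual handling is to pick a young adult, clean off its bacteria and load it in buffer, often with a paralytic such as tetramisole. Here, however, the chip is under test, and one criterion is how well it holds the nose. A paralyzed worm could lie still in an oversized trap and pass a defective chip. Drug applied beforehand would travel with the animal, so omitting it only from the chip would not solve this.

Could unparalyzed worms fail a good chip? Blue light and odor removal can both provoke movement in wild-type animals, but these are the conditions the trap must withstand. Body size is a more serious risk, since a small worm may slide and a large one may wedge in a faulty channel or stop short of the stream.

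Bacteria and agar carried from the plate could obstruct flow and slow dye clearance, but a brief crawl and rinse should remove most of both. Feeding history can alter AWC responses, yet neither criterion depends on calcium, so no starvation period is needed. Time also favors simple handling: twenty chips times three worms is sixty recordings, and two eight-hour days allow 960/60 = 16 minutes each, including chip changes.

The technician should therefore keep the plates at 20 °C and pick one young adult at a time, just before use. It should crawl on unseeded agar for about a minute, be rinsed in a drop of odor-free imaging buffer, and be drawn into buffer-filled tubing without air. It should then be eased head first into the primed chip until its nose just enters the buffer stream. After loading pressure is released, it should settle for about three minutes, the last under the recording illumination. No paralytic, anesthetic, chilling or glue should be used at any stage.

Sound chips will probably pass, although the 5 µm limit is less certain than dye clearance. The one precaution is to match worm size across all chips.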